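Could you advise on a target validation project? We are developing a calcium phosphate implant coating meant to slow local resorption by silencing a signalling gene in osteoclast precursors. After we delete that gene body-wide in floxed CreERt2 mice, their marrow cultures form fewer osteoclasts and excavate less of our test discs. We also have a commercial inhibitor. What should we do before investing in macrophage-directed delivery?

Your deletion happened while the cells were still in the mouse, whereas your coating must work on precursors raised in a normal host. An altered marrow environment could have depleted or conditioned them, producing the whole reduction on your discs. Evidence for such carry-over is narrow and concerns increased osteoclast formation, so check your case directly.

Collect macrophages from uninjected Cre-positive and Cre-negative floxed littermates. Expose paired portions to vehicle or 4-hydroxytamoxifen, initially 300 nM for 72 hours, and check viability and protein loss. Seed them on discs with M-CSF and RANKL, including submaximal and zero RANKL. Measure osteoclast number, secreted TRAP and excavated area. Calculate the treatment difference in Cre-positive cells minus that in Cre-negative cells, and compare its confidence interval with your earlier reduction.

Proceed if the reduction reappears. If efficient deletion clearly fails to reproduce it, pause the delivery work and investigate other cell types or earlier progenitors. Your inhibitor cannot decide this, and if it still suppresses deleted cells, it is acting on another target.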